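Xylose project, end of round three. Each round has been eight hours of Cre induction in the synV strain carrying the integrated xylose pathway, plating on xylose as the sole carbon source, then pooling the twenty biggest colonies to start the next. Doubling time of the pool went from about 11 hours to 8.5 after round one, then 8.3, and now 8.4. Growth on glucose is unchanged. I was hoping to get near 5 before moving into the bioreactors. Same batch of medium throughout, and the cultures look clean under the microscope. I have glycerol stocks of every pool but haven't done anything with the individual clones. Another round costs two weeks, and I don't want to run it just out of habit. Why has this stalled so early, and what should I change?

My best bet is that one variant swept the pool in round one, and growth is now limited by something synV can't easily change. Most of the usual xylose targets, including XKS1, TAL1, TKL1 and GRE3, lie on other chromosomes. Keeping only twenty colonies also narrows diversity quickly. Alternatively, SCRaMbLE may have stopped, since induction favours cells that have lost or inactivated Cre. Even with working Cre, many of your biggest colonies may be unrearranged, because recombination often kills or slows cells.

I'd hold off on round four and run these checks:

- Plate pool three on medium selecting for the Cre plasmid, and compare survival with and without estradiol alongside the original strain. If the plasmid or the killing has gone, retransform with fresh plasmid and carry hundreds of colonies forward.
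- Measure liquid xylose growth for about a dozen clones each from pools one and three, and PCRTag them. Add PCR across loxPsym sites to catch inversions, and sequence a few that look unchanged. Matching rates and rearrangement patterns support a sweep. Keep any fast outlier, since colony size is a poor guide to doubling time.
- Give your best clone an extra copy of the xylose pathway. Faster growth points to limiting expression, especially likely with xylose isomerase.

If few clones are rearranged, add a Cre reporter before another round, such as a URA3/LEU2 cassette that flips between inverted wild-type loxP sites. Select on xylose for the newly activated marker to enrich for rearranged cells.

If Cre still works and most clones are rearranged, switch to serial transfer in liquid xylose, with three or four lines diluted before saturation at your intended bioreactor aeration. That selects directly for growth rate across the whole genome, though allow one to two months. If that stalls too, overexpress the nonoxidative pentose phosphate genes.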